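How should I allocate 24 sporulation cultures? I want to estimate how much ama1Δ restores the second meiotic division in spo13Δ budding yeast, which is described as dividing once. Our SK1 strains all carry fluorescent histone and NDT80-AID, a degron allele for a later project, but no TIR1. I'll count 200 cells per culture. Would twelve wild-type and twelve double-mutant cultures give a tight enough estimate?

Before choosing replicates, look at your baseline. You are borrowing it from strains that lack a modification yours carry, and that modification sits on a regulator of the process. A change that normal cells absorb can transform a mutant, so sharing it across strains doesn't cancel it.

Ndt80 induces Ama1, and Ama1 promotes Ndt80's destruction. The degron alone cuts Ndt80 roughly tenfold, with no need for TIR1 or auxin. Your wild type will look nearly normal, but expect about half of tagged spo13Δ cells to divide twice already. If about 70% of double mutants do, your design would award AMA1 deletion 70 percentage points where it adds about 20. More replicates would only narrow the interval around the wrong number.

Spend the 24 cultures on eight strains in independent triplicate: wild type, spo13Δ, ama1Δ and the double, each tagged and untagged. If construction is slow, start with tagged spo13Δ and the untagged double. Take stage-matched samples for a blot with anti-Ndt80, since an anti-tag antibody can't see your reference. Within each background, subtract the spo13Δ fraction dividing twice from the double-mutant fraction, and estimate the uncertainty from variation between cultures.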